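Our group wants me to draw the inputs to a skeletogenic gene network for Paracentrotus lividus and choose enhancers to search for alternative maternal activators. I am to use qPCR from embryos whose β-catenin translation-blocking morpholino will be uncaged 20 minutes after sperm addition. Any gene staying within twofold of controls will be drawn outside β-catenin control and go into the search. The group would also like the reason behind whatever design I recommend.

Both the diagram and the search rest on negative results, and this treatment gives false ones. Skeletogenic transcripts stay within twofold of controls after release at 20 minutes, yet disappear when the block precedes fertilization. Our rule would detach a dependent branch of the network. Morphology would not alert us, because most embryos become animalized with either timing.

Before drawing anything, I need the following work done.

1. Above all, we inject unfertilized eggs with plain morpholino and compare them with controls and the uncaged group.
2. We verify that this early block removes *tbr* as well as *foxA*. Even a 4-hour release removes *foxA*, so it cannot vouch for promptness.
3. We measure each candidate at two stages, 10 and 15 hours at 18°C, to distinguish activation from maintenance.
4. We examine patterns by in situ hybridization, since a near-normal total can conceal fewer, patchy expressing cells.
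5. For uncaging, we use 20 minutes of 365 nm light at 60 mW/cm², with light-only and injection-only controls. We check that uncaging before fertilization reproduces the plain morpholino result and silences a target-site reporter.

As for the reason, I can tell the group that the difference between the timings is established, but its cause is not. β-catenin made just after fertilization might be enough to activate these genes. The released morpholino might instead act slowly or incompletely. The early block works in either case. I also cannot annotate the diagram to say that 20 minutes of translation suffices, because any lag or leak prolongs production.

I will place genes lost under the early block downstream of β-catenin. Only those whose level and pattern withstand it will go into the enhancer search.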